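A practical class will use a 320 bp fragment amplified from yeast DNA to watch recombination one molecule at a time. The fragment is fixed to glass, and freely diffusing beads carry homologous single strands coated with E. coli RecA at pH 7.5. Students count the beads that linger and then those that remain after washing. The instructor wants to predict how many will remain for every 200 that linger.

Each encounter either dissolves or persists, so N encounters yield about N(p + b) tethers, where p is the probability of RecA-driven capture and b is background. For short blunt duplexes at pH 7.5, p is nearly zero. Filming longer therefore mostly accumulates background.

To raise p, give the filament somewhere to start. Cover only the central 244 nucleotides of the anchored strand, leaving 38 invader-complementary bases at either end. Gel-purify this hybrid to keep b near 0.01. Now p + b is roughly 0.1–0.2, predicting 20–40 tethers. These probabilities are thinly documented, so rehearse with and without RecA.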